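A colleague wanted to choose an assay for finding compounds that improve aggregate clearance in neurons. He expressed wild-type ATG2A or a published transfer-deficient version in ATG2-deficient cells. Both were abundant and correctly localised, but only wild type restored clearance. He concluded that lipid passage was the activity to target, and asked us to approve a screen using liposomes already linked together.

The screen rests on an unproven premise. His mutant may also fail to tether membranes, which correct localisation does not exclude and which prelinked liposomes would bypass. Evidence for such defects is thin and comes only from in vitro work, so he should check directly. Before approval, he should titrate purified mutant and wild type, measuring fluorescent liposome capture by bead-bound membranes against a no-protein control. Intact capture with lost transfer under matched conditions would support his premise. Otherwise, either activity could explain the failed rescue, and the screen should cover both.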